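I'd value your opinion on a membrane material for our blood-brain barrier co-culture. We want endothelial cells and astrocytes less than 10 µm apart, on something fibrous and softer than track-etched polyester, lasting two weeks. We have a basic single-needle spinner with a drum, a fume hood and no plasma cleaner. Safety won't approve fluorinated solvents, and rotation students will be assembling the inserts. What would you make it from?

I'd use polycaprolactone (PCL) coated with collagen IV and fibronectin. It easily lasts two weeks, needs no crosslinking and tolerates beginners. The mat is much more compliant than polyester, though still far stiffer than brain.

1. Start with 14% w/v PCL (80 kDa) in 1:1 formic and acetic acid, working in the hood. Use it the same day, because the acids degrade it.
2. Spin at about 0.3 to 0.5 mL/h, 15 to 20 kV and 12 to 15 cm onto nonstick foil on a slow drum. Aim for 200 to 300 nm fibers to limit cell crossing, and calibrate spinning time for 5 to 8 µm thickness.
3. Glue empty inserts onto the mat with medical-grade silicone, cure, then trim and peel. This way, students never handle loose membrane.
4. Disinfect with 70% ethanol, treat with 1 M NaOH for 30 to 60 minutes in place of plasma, and rinse thoroughly with sterile water. Coat overnight with 100 µg/mL collagen IV and 50 µg/mL fibronectin.
5. Seed astrocytes underneath first, then endothelium on top two days later. Check their separation by confocal microscopy.

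If attachment is poor, blend in 20 to 30% gelatin using the same solvent. If softness matters most, choose crosslinked gelatin, but expect swelling and more torn inserts. Spin it onto about 175 µm of polyvinylpyrrolidone fibers, which support mounting and may limit fiber fusion in glutaraldehyde vapor. Crosslink the stack over 25% solution for 90 minutes, clamp it dry, dissolve the backing in water and quench with glycine. Check that it lasts your full two weeks.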